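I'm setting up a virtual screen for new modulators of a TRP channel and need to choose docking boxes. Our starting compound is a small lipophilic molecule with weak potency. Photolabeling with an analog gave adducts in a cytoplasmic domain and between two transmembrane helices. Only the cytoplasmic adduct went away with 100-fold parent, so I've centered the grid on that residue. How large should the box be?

Settle which pockets to screen first. Your transmembrane site is still unresolved, because a weak parent may lose to the probe or bind next to it. Nobody knows how common that is, so check yours. Measure the labeled fraction at 3, 10, 30 and 100 μM probe, and include the site if it reproducibly plateaus early and has structural or functional backing. Protection favors the cytoplasmic site, but demote it if deleting that domain preserves modulation. Then dock parent and probe, and fit each box around the resulting cavity, which can be 5–11 Å from the adduct.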